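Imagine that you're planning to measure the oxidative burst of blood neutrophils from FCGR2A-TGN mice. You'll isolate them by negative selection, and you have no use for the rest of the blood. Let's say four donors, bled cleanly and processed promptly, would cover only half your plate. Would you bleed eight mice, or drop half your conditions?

Find out whether platelets are riding on those neutrophils, and if that's common, deplete the donors' platelets before you bleed them. You check by counting Ly6G-positive cells, and their CD41-positive share, going into and coming out of selection. If recovery is poor and hardly any start out with platelets, work on the kit and handling.

Why bother? Both of your options accept the present yield, yet in this strain depletion can give two to three times as much per mL. That figure rests on little evidence. We also don't know whether depletion prevents aggregates from being thrown away or just raises the blood count.

Nobody has settled the regimen, so begin with roughly 2 µg/g of anti-GPIbα intravenously, several hours to a day ahead. Use CD41 to confirm that over 90% of platelets are gone. This extra procedure carries a bleeding risk, and these mice also need watching for shock or thrombosis. Run isotype-treated donors alongside. If you get more cells with unchanged activation and oxidative burst, fill your plate that way.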